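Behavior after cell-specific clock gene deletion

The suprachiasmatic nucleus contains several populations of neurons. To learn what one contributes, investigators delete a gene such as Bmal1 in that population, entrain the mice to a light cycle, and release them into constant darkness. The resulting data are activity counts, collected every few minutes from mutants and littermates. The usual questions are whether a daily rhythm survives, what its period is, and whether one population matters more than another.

These counts come either from a wheel, which registers voluntary running, or from a sensor that registers general movement. The two can disagree when the clock is weak. Without Bmal1 in vasopressin neurons, most mice retain a faint rhythm of general movement. Their wheel activity, however, begins split and long in period, and usually becomes arrhythmic after about 10–20 days. Deletion in neuromedin S neurons produces a similar divergence. Wheels therefore cannot be assumed to reinforce a poor rhythm, and testing each line with a different device can manufacture a difference between cell types.

A sound comparison has five steps.

1. Match genotypes for both assay and time in darkness.
2. Collect about four weeks of data, since a fortnight may end before the decline.
3. Calculate each animal's chi-square periodogram in equal early and late windows, such as days 1–10 and 19–28. A single analysis of the entire record can reach significance on the opening cycles alone.
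4. Find the breakdown on actograms and report the fraction rhythmic per window. Verify that controls pass in windows this short and that mutants remain active enough to score.
5. Measure movement or temperature concurrently, ideally adding a group without wheels. Failure confined to running suggests an output defect. Failure of all readouts only in wheel cages implicates wheel access, whereas failure in both groups implicates time in darkness.

Arrhythmic behavior does not establish that the nucleus has stopped. Examine shell and core separately in slices, cycle by cycle, and resolve conflicts with cell-specific fiber photometry. Subtract a 24-hour moving average, smooth, place peaks midway between upward and downward zero crossings, and take their spacing as the period.

The evidence is limited, varies between laboratories, and does not establish that wheels cause the loss, so investigators should test it locally through step 5. Period changes in robustly rhythmic mutants generally agree across devices.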